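Dear colleague,

The tip of a hybrid fruit fly's ovary can stay dark after staining although germ cells sit inside it. The usual antibody recognizes only one parent species' marker protein, and those young cells may be making just the other's.

Similarly, deleting an enzyme that adds a particular sulfate to cell-surface sugars can abolish binding of the probe antithrombin, while most of that sulfate survives in arrangements the probe ignores. Each reagent reports unfamiliar forms as missing.

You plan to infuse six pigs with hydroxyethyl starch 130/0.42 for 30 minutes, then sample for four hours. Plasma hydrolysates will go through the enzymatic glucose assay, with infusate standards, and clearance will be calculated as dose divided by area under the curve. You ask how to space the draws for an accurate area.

Your curve also rests on recognizing one form. Unsubstituted glucose is the visible parent's protein, and hydroxyethylated glucose the invisible one. The invisible share grows, probably because lightly substituted chains are removed sooner, so any schedule would give too small an area and too high a clearance.

Most of that growth precedes your first post-infusion draw. Expect a total-glucose assay to read about 15–30% higher across all four hours. Use o-toluidine values for the whole curve, and do not rescale the assays to agree at the first point. Then add draws during infusion, say at 10 and 20 minutes, running both assays to catch the onset.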